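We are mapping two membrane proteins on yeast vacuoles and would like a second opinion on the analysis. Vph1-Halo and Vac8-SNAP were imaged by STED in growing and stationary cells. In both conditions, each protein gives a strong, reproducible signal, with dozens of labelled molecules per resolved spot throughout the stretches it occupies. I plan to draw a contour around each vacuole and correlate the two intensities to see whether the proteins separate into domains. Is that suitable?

Yes, go ahead with STED in both channels. Trouble arises when one protein is so scarce that its profile consists of randomly detected dots, which pushes correlation towards zero. That calls for confocal GFP on the scarce partner, with Halo and STED on the marker. You have dozens of labelled molecules per spot for both proteins in both conditions, so your profiles reflect real distributions and the extra resolution is useful. Check registration, calculate Pearson's r around each vacuole, and compare the distribution with circularly shifted profiles.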